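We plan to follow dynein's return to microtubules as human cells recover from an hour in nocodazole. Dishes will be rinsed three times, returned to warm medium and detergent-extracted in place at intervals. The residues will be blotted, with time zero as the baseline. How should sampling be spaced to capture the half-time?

One signal is standing in for one location, although several can supply it. Where treatment strengthens another source, the intended one gets undeserved credit. Thus cytokine from engineered T cells can overstate their recognition of infected cells, because heavier infection also supplies more free virus to stimulate them.

Here nuclei are the additional source. They would inflate the baseline, and any dynein leaving them during recovery could conceal its return to microtubules.

Nocodazole leaves less tubulin in these residues but more dynein, dynactin, BICD2 and LIS1, probably held at the nuclear envelope. The curve would therefore trace net redistribution, however closely sampled. First image a pilot washout series with vehicle controls, before and after extraction, scoring dynein at the rim and on microtubules separately. Blot tubulin and MAP4 to follow regrowth, and cluster the final time points where the images show change.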